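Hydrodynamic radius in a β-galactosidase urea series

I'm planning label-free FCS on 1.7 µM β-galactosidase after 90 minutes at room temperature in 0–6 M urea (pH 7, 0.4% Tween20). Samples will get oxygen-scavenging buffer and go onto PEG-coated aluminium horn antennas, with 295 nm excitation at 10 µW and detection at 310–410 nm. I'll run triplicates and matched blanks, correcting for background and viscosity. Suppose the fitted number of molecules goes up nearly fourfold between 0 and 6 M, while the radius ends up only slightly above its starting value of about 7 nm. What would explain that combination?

I picture the enzyme starting as a compact tetramer of about 465 kDa. During 90 minutes in 6 M urea, its interfaces loosen, its subunits separate and their chains swell. Each particle becomes four, all still carrying tryptophans. A folded monomer would have a radius of roughly 7 divided by the cube root of four, or 4.4 nm, while a fully unfolded chain of about 1,000 residues would reach roughly 11 nm.

Its tryptophans now meet water, so I wonder whether altered emission could mislead me. A shift from about 335 to 350 nm stays well inside the detection window, and uniform dimming changes neither the correlation amplitude nor the diffusion time. Dimming does make background more important, but faking a fourfold rise would require uncorrected background to be about half the total signal. Matched blanks make that unlikely.

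Next the molecule gets scavenging buffer and is transferred to the antenna. If that diluted the urea substantially, it could begin collapsing or aggregating, so I would keep the final urea at its stated value. Otherwise it stays denatured, with PEG and Tween limiting sticking, and reassembly would in any case lower the count.

I would read this as dissociation into monomers together with unfolding. Dissociation gives nearly four times as many molecules, and expansion from about 4.4 nm to just over 7 nm cancels the expected shrinkage, although the chains remain more compact than ideal denatured coils. If dissociation precedes unfolding, the radius should dip at intermediate urea.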